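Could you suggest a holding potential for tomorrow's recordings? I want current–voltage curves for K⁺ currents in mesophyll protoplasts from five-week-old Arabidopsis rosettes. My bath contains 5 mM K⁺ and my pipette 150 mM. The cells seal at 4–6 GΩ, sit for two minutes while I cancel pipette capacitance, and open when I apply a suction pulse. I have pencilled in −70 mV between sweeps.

A hasty switch to 0 mV would treat a problem your cells do not show. That hold is meant for Arabidopsis leaf protoplasts that enter whole-cell mode before a gigaseal forms, where sustained negative voltage often makes inward current grow until the cell is lost. Yours reach several gigaohms first and stay intact until you rupture the patch, so keep −70 mV. Let the pipette solution equilibrate, check access resistance and baseline stability, and run your voltage steps as planned. Correct for the liquid junction potential when you plot the curves.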